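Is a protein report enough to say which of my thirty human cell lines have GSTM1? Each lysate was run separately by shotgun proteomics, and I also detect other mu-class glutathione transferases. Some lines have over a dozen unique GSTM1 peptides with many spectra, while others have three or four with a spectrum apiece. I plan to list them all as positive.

Those weak lines may be negative, because samples lacking a family member can still yield its unique peptides. Using GSTM1-exclusive peptides only, express each line's covered residues as a percentage of those covered across all lines. Plot this against mean counts for the same peptides. If two groups separate in runs of comparable quality, call strong, nearly complete signal present and patchy traces probably absent. Confirm some by genotyping. In mixed tandem mass tag batches, negatives can look fully covered, so compare intensities with known negatives in that batch instead.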